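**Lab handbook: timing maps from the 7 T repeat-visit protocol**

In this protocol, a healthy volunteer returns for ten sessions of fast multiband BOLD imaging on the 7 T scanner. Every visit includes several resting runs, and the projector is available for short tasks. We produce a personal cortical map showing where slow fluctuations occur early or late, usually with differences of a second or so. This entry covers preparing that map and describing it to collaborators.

Read these differences mainly as variation in how quickly local vessels respond. Labeling them transit times probably overstates travel, because arterial arrival differs by only about 0.5 seconds and response timing by seconds. Faster sampling does not change this. The evidence is limited and not consistent across groups, so complete the checks for every volunteer.

1. **Filter to 0.01–0.1 Hz and upsample to about 0.2 seconds.** This isolates slow fluctuations and provides a fine grid of shifts.
2. **Compute the global lag map.** Choose τ within ±6 seconds to maximize corr[voxel(t+τ), reference(t)], with mean gray matter as the reference. Positive values then mean later signals.
3. **Require a peak correlation above about 0.3.** Confirm the cutoff with an autocorrelation-adjusted null for the scan length, because spurious peaks can form convincing paths.
4. **Add a synchronous stimulus.** Show a wide-field reversing checkerboard for 6 seconds, followed by 24 seconds off, and map lags against the activated region's mean. This is the key control, since neural latencies there differ by under 0.1 seconds.
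5. **Map individual networks.** Apply spatial and then temporal independent component analysis to the resting data, and use each network's time course as its reference. This reveals whether the delays extend beyond the global signal. Small networks may offer too little lag range.
6. **Center and compare.** Correlate each map with the global map over common voxels, then test Fisher-transformed correlations across runs. Agreement shows that no moving trigger is required. Aligning network offsets to the global map can exaggerate composite agreement.
7. **Correct timing before claiming neural propagation.** The global lag map approximates the regional delays. Global signal regression, even shifted by voxel, leaves the delays that networks carry.
8. **Qualify the report.** If the checks agree, write that lags most likely reflect regional hemodynamic response timing. Arrival probably covaries with it, transport does contribute in draining veins and sinuses, and arterial disease can prolong both.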